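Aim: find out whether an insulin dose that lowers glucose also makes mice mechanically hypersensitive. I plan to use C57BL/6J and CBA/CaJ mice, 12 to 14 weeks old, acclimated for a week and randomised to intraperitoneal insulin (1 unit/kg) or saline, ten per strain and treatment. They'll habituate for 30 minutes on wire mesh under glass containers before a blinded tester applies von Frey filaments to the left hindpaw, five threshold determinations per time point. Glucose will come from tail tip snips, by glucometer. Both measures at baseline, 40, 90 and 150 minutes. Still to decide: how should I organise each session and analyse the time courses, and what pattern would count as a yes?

A 25 g mouse needs only 0.025 units, and some dilute insulin can stay on the plastic or be injected into the gut. Fresh dilution in low-binding tubes limits the loss, and your glucose readings will confirm delivery.

The threshold then depends on a touch becoming a withdrawal. Tail sampling can disturb that through stress, but saline mice share the handling, and testing the paw first minimises it. Severe hypoglycaemia could suppress movement and hide sensitivity, although that is unlikely at 1 unit/kg without prolonged fasting.

Your plan should work. Run staggered, balanced batches at the same time of day, with consistent food removal and a warm room. At each time point, finish the five determinations, then have a second person measure glucose, gently reopening the original snip and hiding the result from the tester. Note any lethargy and keep rescue glucose ready.

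Average the log thresholds to one value per mouse per time point. Fit treatment, time, strain and their interactions, with mouse as a random effect, and analyse glucose likewise. A yes is a fall in both glucose and threshold relative to saline, most plausibly at 40 or 90 minutes. Recovery by 150 minutes is supportive but not required.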